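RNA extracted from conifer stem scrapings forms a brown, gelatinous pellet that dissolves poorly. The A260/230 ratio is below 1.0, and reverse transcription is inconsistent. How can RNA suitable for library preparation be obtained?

The pellet most likely contains polysaccharides and oxidized phenolics, both of which inhibit reverse transcription. Re-extract using CTAB and lithium chloride.

Grind 100 mg in liquid nitrogen and immediately add 1 mL of 65°C buffer containing 2% CTAB, 2% PVP, 2 M NaCl, 100 mM Tris at pH 8, 25 mM EDTA and fresh 2% mercaptoethanol. Incubate for ten minutes, then extract twice with chloroform:isoamyl alcohol. Precipitate with 2 M LiCl overnight at 4°C, which leaves most polysaccharide dissolved. Spin cold, wash with 70% ethanol, treat with DNase and clean on a column.

Aim for A260/230 above 1.8 and RIN above 7. If diluted RNA amplifies better, inhibitors remain, so halve the tissue input. For many samples, Sigma's Spectrum plant kit is a quicker alternative.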